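How do you know that a mutant has lost only what you meant it to lose?

Take a protease that sits in a membrane and increases the amount of a neighbouring protein. Replacing a catalytic aspartate ends the increase, which seems to prove that cutting is required. But the replacement also weakens a protective grip on the neighbour, which needs no cutting.

Or take the yeast machine that marks where DNA replication starts. A substitution chosen to stop it hydrolysing ATP also prevents ATP from strengthening its DNA binding in stringent assays. Poor binding is then blamed on absent hydrolysis. Both tools mislead because separate activities draw on common parts.

Exercise.

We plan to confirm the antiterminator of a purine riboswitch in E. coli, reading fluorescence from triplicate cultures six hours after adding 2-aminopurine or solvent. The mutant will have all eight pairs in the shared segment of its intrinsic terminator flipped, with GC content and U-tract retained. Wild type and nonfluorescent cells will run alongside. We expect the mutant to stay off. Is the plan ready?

Solution. The shared segment is another common part. Antitermination is the target, as cutting and hydrolysis were, while termination goes untested, as binding did. The analogy identifies the missing measurement but not the direction of error. Here collateral damage increases expression, so a real antiterminator could be dismissed.

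The plan needs more constructs. A fully complementary terminator can fail with about four flips from the loop end, or seven from the other end. The reason is unknown, and those limits may differ between hairpins. Build two cumulative series, one from each end, without skipping steps. For every mutant and wild type, also delete the aptamer, including the upstream antiterminator strand. Divide that construct's fluorescence by a terminator-free reporter's, subtracting background from both, to estimate readthrough. Among mutants with near-normal readthrough, use the smallest that lock the switch off, and check that the series agree.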